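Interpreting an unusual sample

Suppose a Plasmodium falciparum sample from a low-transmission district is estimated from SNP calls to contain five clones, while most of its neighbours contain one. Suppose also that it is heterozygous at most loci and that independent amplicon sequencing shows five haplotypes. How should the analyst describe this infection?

Heterozygosity at most loci is the telling detail, because it is what a real mixture produces. Suspicion belongs with high estimates from samples that have no heterozygous calls. In simulated low-transmission falciparum data, THE REAL McCOIL's categorical method places some such single-clone samples in the teens when capped at 20 and started at 15. This sample does not fit that pattern, and a separate assay agrees with its estimate. Low transmission does not rule out an occasional complex infection. The analyst should accept the result and report five clones.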